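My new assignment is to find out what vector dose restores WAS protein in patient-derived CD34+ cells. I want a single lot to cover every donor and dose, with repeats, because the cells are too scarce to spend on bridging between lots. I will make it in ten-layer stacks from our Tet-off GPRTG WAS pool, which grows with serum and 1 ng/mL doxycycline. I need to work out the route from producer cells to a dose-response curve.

Most people would begin by rinsing the stacks at induction, to clear the doxycycline and get production going. With this pool, that lowers the cumulative infectious yield and makes it harder to predict. I could end up short of vector for the top doses. Medium changes induce these cells on their own, so omitting the rinse is my most important choice.

Could I just rinse gently? That might help if the loss comes from detaching cells, but that is only a guess. Abrupt withdrawal might instead exhaust the producers. Skipping the step works either way.

1. I calculate the transducing units needed as cell number times multiplicity of infection, summed over all conditions, with an allowance for processing losses.
2. I seed 2 × 10⁴ cells/cm², about 1.27 × 10⁸ cells per 6,360 cm² stack.
3. I grow them for 96 hours in 1 ng/mL doxycycline.
4. I drain the stacks and immediately add doxycycline-free medium.
5. I replace the medium every day, throwing away the 24-hour collection and saving those from 48 hours on.
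6. I pool, concentrate and freeze the harvests, then titer a thawed aliquot.
7. I transduce across the dose range and measure WAS protein and vector copy number, alongside untransduced and healthy-donor controls.

If the job moved to a fixed bed, I would rethink step 4, since a full exchange there amounts to washing. On rather slim evidence, the exchange pays for about three harvests, while perfusion alone gives more over a week.

This lot is coming from stacks, so I will drain and refill, and leave the patient cells frozen until the titer confirms that I have enough.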